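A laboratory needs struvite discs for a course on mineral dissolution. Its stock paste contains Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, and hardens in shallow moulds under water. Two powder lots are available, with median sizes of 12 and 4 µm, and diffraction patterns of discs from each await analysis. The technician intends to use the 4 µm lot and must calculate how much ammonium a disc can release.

The calculation depends on which mineral the discs contain. In a glycerol paste, fine powder can yield almost no struvite. Struvite requires six crystal waters, supplied from the bath, and fines appear to obstruct their entry. Dittmarite, which requires one, forms instead. Shallow moulds are no guarantee against this, and the extra surface should not be expected to improve conversion.

Make the discs from the 12 µm lot. If the paste is hard to dispense, replace about a quarter of that lot with the finer one, accepting some loss of struvite.

Next, obtain the weight fractions of struvite, dittmarite, newberyite and unreacted powder by Rietveld refinement after three and seven days of immersion. For a disc of dry mass m grams, the moles of ammonium held in crystalline products are m(S/245.4 + D/155.3), where S and D are the struvite and dittmarite fractions. This neglects amorphous material and leftover salt.

Because the size effect rests on limited evidence, refine the existing patterns before casting the whole batch.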